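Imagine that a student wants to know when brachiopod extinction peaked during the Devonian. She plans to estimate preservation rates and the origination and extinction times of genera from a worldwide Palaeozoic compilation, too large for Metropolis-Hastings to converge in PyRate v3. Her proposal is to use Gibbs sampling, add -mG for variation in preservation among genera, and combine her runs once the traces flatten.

Question 1. Which change to her proposal matters most, and why?

She should take out -mG. On some large genus-level brachiopod datasets, Gibbs chains with this option hold steady for many iterations and then jump, so flattening is not enough. Without it, the preservation rates and the origination and extinction times are virtually the same as under Metropolis-Hastings. With it, the two samplers remain comparable but agree less closely.

Question 2. How should she run the analysis and decide whether to combine the results?

She should prepare ten age-randomised replicates and select a preservation model using -PPmodeltest, adding -pP 1.5 0 for the time-variable Poisson model. Each needs 10 million iterations with 10% burn-in, and more if effective sample sizes have not exceeded 200.

Next she should search the whole of every trace for late jumps and draw all the preservation curves on one plot, comparing them bin by bin. Large differences could reflect either poor convergence or the ages each replicate drew. To investigate, she should rerun the two least similar replicates, changing the seeds but keeping the ages. If chains given identical ages disagree, they have not converged and cannot be combined, however flat they look.

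Question 3. How can she locate the extinction peak more finely, and what should she report?

She should obtain mean origination and extinction times with -ginput, pass them to LiteRate for 200 million iterations, and pool the replicates after burn-in. If LiteRate fails because some bins lack fossils, she should retain the Gibbs rates.

She must say that her model leaves out preservation differences among genera, since agreement between samplers does not show that this simplification is harmless. Were those differences her focus, she would first try -mG with Metropolis-Hastings on smaller subsets. Her question concerns the timing of the overall peak, so she should proceed with Gibbs sampling and no -mG.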